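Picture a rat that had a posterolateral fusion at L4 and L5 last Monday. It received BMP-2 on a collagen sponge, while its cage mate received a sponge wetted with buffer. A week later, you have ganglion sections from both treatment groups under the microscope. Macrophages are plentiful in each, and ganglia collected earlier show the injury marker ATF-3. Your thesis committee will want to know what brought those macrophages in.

Ganglia with the same ATF-3 response can hold quite different numbers of macrophages. The operation is enough to switch on ATF-3, but a buffer-soaked sponge can bring extra macrophages into ganglia and nerves it probably isn't touching. Both your groups had that sponge, so you cannot simply answer, "The surgery did it." Operate identically on more rats, implant nothing, and subtract their day 7 macrophage density from that of buffer-sponge rats. The remainder estimates the implant's contribution. The evidence here is slim, so measure it for your own sponge.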